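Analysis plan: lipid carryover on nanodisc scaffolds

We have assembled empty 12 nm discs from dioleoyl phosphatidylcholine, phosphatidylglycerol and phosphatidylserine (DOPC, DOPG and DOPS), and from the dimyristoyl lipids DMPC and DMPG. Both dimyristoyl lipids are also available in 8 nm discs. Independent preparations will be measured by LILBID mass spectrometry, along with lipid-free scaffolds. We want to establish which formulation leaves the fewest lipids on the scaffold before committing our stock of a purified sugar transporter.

**Expectations.** Samples will be grouped by chains first and compared by headgroup within each group. Pooling them as anionic versus zwitterionic would assume that gas-phase salt bridges and hydrogen bonds increase retention. They give no such advantage on the scaffold, and pooling would hide the difference between DOPG and DMPG.

We expect DOPC, DOPG and DOPS to tie, with DMPC close behind. DMPG should retain roughly half as much as DOPG. The smaller discs should carry a few lipids fewer than their larger counterparts.

**Procedure.**

1. Each preparation must be homogeneous by size exclusion. Spectra with scaffold trimers or tetramers will be flagged, because a low count from poorly assembled discs need not mean weak binding.
2. Spectra will be acquired in negative-ion mode from 50 mM ammonium acetate near pH 7. Laser energy will be increased until scaffold monomers show resolved adducts, then held constant.
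3. Using full widths at half maximum on a mass scale, we will calculate N = (lipid-bearing monomer width − bare scaffold width) / lipid mass. Each scaffold size will have its own bare reference. Since N describes spread, the mean will be reported separately as centroid shift / lipid mass. The two need not agree.
4. Counts will be checked against resolved adduct peaks. Differences of one or two lipids will be reported as ties unless the independent preparations separate them.
5. If DMPG gives the narrowest peaks, it will go forward, provided the transporter remains active in it. Headgroups can alter both function and oligomeric state.

**Limits.** Our expectations rest on thin evidence without error estimates, so our replicates will set the uncertainty. DMPG and DOPG differ in both chain length and unsaturation, and we will not credit either alone. Conclusions will not be extended to electrospray, positive ions or specific lipid sites on the transporter.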